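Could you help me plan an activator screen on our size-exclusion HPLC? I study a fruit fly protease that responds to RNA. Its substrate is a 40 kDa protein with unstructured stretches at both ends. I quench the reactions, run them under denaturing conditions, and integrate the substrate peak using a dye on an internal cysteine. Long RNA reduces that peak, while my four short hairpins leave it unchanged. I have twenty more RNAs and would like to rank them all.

Change the label position before running the rest. Your column is unlikely to separate 40 kDa from 38 kDa, and both species would carry the internal dye. An RNA that directs the enzyme to nip off a tail could therefore leave the peak untouched. Long RNA shows that you can detect extensive digestion, but the hairpins remain undecided until you test for small cuts.

1. Make two substrates, one with its only reactive cysteine at the extreme N-terminus and one at the extreme C-terminus. Attach one dye to each. A cut near the labeled end will now move fluorescence into a much later peak.
2. Remove unreacted dye thoroughly, since it also elutes late.
3. Inject free dye and a labeled peptide of about 2 kDa. Confirm that the peptide is recovered and distinguishable from dye. If it is not, use a column with smaller pores. Avoid cleanup steps that discard peptides from your digests.
4. Try both substrates with the long RNA and the hairpins. Use the end that is preferentially cut for the screen, keeping both if the preference varies.
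5. Collect time courses starting at zero, alongside no-RNA and no-enzyme controls. Include catalytically inactive protease to check for contaminating activity.
6. Record each chromatogram until small molecules have eluted. Count an RNA as an activator whenever any product accumulates above the controls, even if it is just one tiny peptide. Verify that the substrate peak loses area as products gain it.
7. Express the full-length area as a fraction of its initial value. Fit F(t) = P + (1 − P)exp(−kt), where P is the fraction left at the plateau, and order the RNAs by k(1 − P).

Keep product sizes and any autocleavage in separate columns of your results, because a fast activator need not cut deeply. The ranking will apply to this substrate and buffer.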